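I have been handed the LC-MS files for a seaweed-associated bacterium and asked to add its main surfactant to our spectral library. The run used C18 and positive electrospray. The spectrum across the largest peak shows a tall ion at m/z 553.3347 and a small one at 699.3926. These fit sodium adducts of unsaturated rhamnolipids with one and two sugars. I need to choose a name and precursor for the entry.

What catches my eye is that the heavier ion is both weak and inside the same peak. The 146.0579 Da gap tempts me to call it the parent, but electrospray can apparently attach rhamnose as well as remove it. I could end up filing an artifact that future searches would keep matching.

I will extract both traces across the whole run. A real di-rhamnolipid should normally have an earlier peak of its own. If 699 only mirrors the apex and shape of 553, my working assignment is one mono-rhamnolipid.

That still leaves the possibility of a fragile parent, and the evidence for addition comes from just one strain. I will therefore check that our gradient resolves mono and di standards, and whether a similarly concentrated pure mono standard gains a sugar here. Lacking a standard for this particular congener, I can purify it and count anomeric HSQC correlations, expecting one per rhamnose.

Meanwhile, if the traces coincide, I will enter 553.3347 as a putative mono-rhamnolipid and annotate 699.3926 as a probable source artifact.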